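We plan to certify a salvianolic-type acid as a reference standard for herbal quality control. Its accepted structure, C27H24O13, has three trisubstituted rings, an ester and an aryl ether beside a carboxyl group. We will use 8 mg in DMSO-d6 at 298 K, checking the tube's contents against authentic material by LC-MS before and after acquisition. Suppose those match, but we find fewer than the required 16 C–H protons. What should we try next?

Most people would fear decomposition in the tube, but an unchanged mass and retention time would argue against that.

I would look instead at how your certificate equates the atoms present with the signals visible. When a molecule moves between states at a rate comparable to the frequency difference between them, a line can spread until it merges with the baseline. Nuclei whose surroundings hardly change stay sharp, so the spectrum still looks excellent.

Something of this sort probably happens in your acid, although the mechanism is untested. In DMSO-d6, the ether's oxymethine proton and the aromatic proton ortho to the linkage can both disappear. A trisubstituted ring then reads as tetrasubstituted, and you could reject a good batch as the wrong isomer. Room-temperature carbon or HSQC spectra won't settle it, since carbon signals can vanish too.

Treat your count as a minimum and keep the same tube. Add a few microlitres of D2O, reacquire, and integrate against a sharp one-proton signal. The OH and COOH signals will go, but watch for peaks that appear, particularly broad ones in the oxymethine and aromatic regions, and count them. You are aiming for 16 C–H protons, which with eight exchangeable ones satisfy the formula. If carbons or correlations are still missing, record HSQC and HMBC at about 328 K and read the carbon shifts from the cross-peaks. Only then judge whether the ring substitution matches the accepted structure.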